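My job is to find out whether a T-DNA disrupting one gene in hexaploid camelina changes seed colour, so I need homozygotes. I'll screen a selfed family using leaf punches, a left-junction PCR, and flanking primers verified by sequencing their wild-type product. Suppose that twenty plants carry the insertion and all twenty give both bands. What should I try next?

I'd expect a third of carriers to be homozygous, so bad luck would be a poor explanation. But every call would depend on one band's position, and a gel lumps together whatever moves at one speed. In selections for self-cleaving DNA, intact strands can fold up and run with the cut product, passing as catalysts.

Here the impostor could be a homeolog from another subgenome. It can lose the competition for primers in wild type, yet yield a same-sized product once both true targets are interrupted. Homozygotes would read as hemizygotes, and I might wrongly declare the gene essential.

So before sowing more, I'll sequence the flanking products of those twenty plants and compare them with each homeolog. If some are off target, I'll redesign with more 3' mismatches to the homeologs. Those plants should then lose the band while their hemizygous siblings keep it. If all are on target, I'll suspect the insertion itself, possibly a deletion or rearrangement, try amplifying its right junction, and look for an independent allele.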